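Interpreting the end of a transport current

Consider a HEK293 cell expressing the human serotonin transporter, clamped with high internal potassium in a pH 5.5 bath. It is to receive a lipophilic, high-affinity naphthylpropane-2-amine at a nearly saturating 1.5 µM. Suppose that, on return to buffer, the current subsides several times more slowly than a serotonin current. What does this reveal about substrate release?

Alone, it cannot establish slow release. Acid restores saturation to the bell-shaped curves these amines can give at pH 7.4, but rebinding still prolongs washout. Switch directly into 100 µM cocaine within 100 ms, do likewise after serotonin, and fit single exponentials. At this concentration, the entire difference can disappear. Laboratories report differing results, so compare buffer with blocker, and both pH values, on your own apparatus. If cocaine removes the tail, attribute the tail to rebinding and treat a rate matching serotonin's as only a lower limit on the inward-facing off-rate.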